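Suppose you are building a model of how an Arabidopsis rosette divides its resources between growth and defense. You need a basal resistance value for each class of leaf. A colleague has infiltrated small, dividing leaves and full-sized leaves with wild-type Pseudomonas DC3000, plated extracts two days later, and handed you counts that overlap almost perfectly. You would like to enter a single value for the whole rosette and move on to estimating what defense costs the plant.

The detail a plant pathologist would catch is that every count comes from a coronatine producer. Coronatine switches on jasmonate signaling and dampens salicylic acid defenses within the leaf, so bypassing the stomata with a syringe does not remove its influence. That probably explains why this strain can grow equally well in leaves of unequal resistance. Your model could lose the very difference it needs.

So get a second set of counts. Infiltrate an existing coronatine-deficient mutant alongside its parent, each at OD600 0.0002 in 10 mM MgCl₂, using both ages on the same plants. Verify that day-zero counts agree. At 48 hours, take eight four-disc samples per age and strain, and do the experiment three times.

For each strain, subtract the mature mean log₁₀ CFU/cm² from the young mean, attach a confidence interval, and test the age × strain interaction. A positive gap for the mutant, with almost none for the parent, calls for two resistance values. Not every laboratory sees this pattern, so measure it before setting your parameters.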